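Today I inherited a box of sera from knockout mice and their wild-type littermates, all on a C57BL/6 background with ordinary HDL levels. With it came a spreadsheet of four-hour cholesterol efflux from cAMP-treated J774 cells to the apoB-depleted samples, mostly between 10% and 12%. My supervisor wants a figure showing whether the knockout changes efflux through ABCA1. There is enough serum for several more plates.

If I simply relabelled the spreadsheet as ABCA1 efflux, I could be wrong about tenfold. My instincts come from human serum, where that pathway matters a great deal. For these mice I should expect around 1 percentage point, somewhere from 0 to 2. Even a third of the total would probably be too generous. Mice might have less of the lipid-poor acceptor, pre-beta HDL, though that explanation is untested. Their mature HDL keeps totals high through other routes.

For now, I can only report totals and call the ABCA1 share unmeasured but probably small. Measuring it means resolving a narrow gap between two large values.

First, I will precipitate apoB lipoproteins from fresh aliquots with 0.4 volumes of 20% PEG 8000 and use the supernatant at 2.8%, which corresponds to 2% serum.

Next, I will keep labelled cells with or without 0.3 mM cpt-cAMP for 16-18 hours. Every serum goes on both sets for four hours, in at least three wells each. I will include lipid-free apoA-I, since a severalfold rise there confirms induction even when serum barely responds.

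For each well, percent efflux is 100 × medium counts / (medium + cell counts). I will remove the matching serum-free blank, then subtract the untreated mean from the treated mean. My figure will show this ABCA1 proxy in percentage points beside both totals.

Its standard error is sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Triplicates scattering by 0.5 points would give about 0.4, nearly half my likely signal. Some differences may be negative, and dropping them would inflate the average.

Finally, I will compare genotypes with mice as replicates, choosing well and animal numbers from a pilot and allowing for an effect below one point. My starting range reflects just one laboratory's experience, so if the pilot disagrees, I will trust my measurements.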